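How can the most crowded part of a retina look sparsely populated? In fish eyes prepared for microscopy, leftover jelly can cling over the densest band of nerve cells. Those underneath stain weakly and go uncounted, which probably turns a continuous stripe into apparent patches.

Chemists studying fungal walls have a related difficulty. A dissolved additive that should strengthen magnetic resonance signals can fail until the fungus is ground in it, probably because the wall is too tightly built. In each case, something seems to block a reagent's path.

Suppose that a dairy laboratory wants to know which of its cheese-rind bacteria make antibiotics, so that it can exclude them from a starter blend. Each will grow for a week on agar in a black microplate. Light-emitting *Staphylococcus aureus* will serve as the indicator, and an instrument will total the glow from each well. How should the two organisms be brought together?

Once again, a molecule must travel before anything registers, and obstacles will make it seem scarce. The obvious method, pouring the indicator on in agar, supplies the equivalent of the jelly or the wall. Indicator cells at the well's edge can survive a potent producer, apparently because water-repelling antibiotics barely spread that far. Their halo keeps the reading high, and a producer slips into the blend.

Nothing needs peeling or grinding here, provided that the indicator goes on in broth. Each well should get 100 µL at about 5 × 10^5 colony-forming units per millilitre, with readings after 24 and 48 hours at 30°C. Ordinary competition can also lower the glow, so flag a strain only when its signal sinks to background, defined as no more than the mean of indicator-free wells plus four standard deviations. Weak producers can escape this screen even in broth, so unflagged strains need a more sensitive test before joining the blend.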